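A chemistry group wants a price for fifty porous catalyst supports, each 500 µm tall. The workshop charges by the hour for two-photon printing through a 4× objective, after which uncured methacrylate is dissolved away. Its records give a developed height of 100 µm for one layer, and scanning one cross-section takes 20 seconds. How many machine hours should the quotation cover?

Start from how a layer forms. A weakly focused beam cures an elongated volume, with exposure greatest at the centre and fading towards the ends. Development leaves a layer of height h. Placing N layers a distance s apart gives a geometric height H = (N − 1)s + h, with contact whenever s is no greater than h. That suggests five or six layers per support.

However, h records what survives alone and says nothing about the strength of a joint. Suppose only a central thickness c crosslinks firmly. For spacings between c and h, layers meet through weak margins and can shrink, distort or separate in solvent. The real condition is then s ≤ c. This mechanism is inferred, and the rough guide of h/5 rests on one resin and objective, so the limit must be measured:

1. Identify powers and speeds at which single layers survive development.
2. Print 100 × 100 × 500 µm blocks with production line spacing and substrate treatment. Vary layer spacing against power at several speeds, including values below h/10: here, 5 µm and then 10–100 µm in 10 µm steps.
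3. Develop them like the supports and image them from the side. Record survival and shape, and plot measured height over design height against s.
4. Reduce s if blocks are short, deformed or absent. Added power can increase height without restoring integrity, and slowing down is no dependable cure. Intact but overly tall blocks suggest overcuring.
5. Select the widest spacing that reliably gives intact blocks with a ratio near one, then raise the speed while that remains true.
6. Compare images of a real support before and after development.

The scanning time follows as 50Nt, where t is the time per layer at the final speed. If s proved to be 20 µm and the sliced design needed 25 layers, 20 seconds each would mean about seven hours, against under two for six layers. Add stage movement and calibration time before quoting.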